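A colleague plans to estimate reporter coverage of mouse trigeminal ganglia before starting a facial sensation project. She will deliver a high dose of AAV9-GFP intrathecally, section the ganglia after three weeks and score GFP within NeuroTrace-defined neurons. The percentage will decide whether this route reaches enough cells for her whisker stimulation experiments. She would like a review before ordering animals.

A quick count could understate coverage and overlook injury. After high-dose intrathecal AAV9-GFP, some of the brightest neurons in mouse sensory ganglia lack NeuroTrace staining and so escape selection. Satellite cell nodules also replace some dorsal root ganglion neurons, with milder lesions in trigeminal ganglia.

She should still outline on NeuroTrace. In unsaturated images of her strongest-expressing ganglia, she should then find unstained GFP-positive neurons with visible nuclei and add them to both the transduced and total counts. If that would alter her choice of route, she can try it throughout and present both percentages. Separately, she should score hematoxylin and eosin sections blind for mononuclear infiltrates and neuron-replacing nodules.

Is this sure to give true coverage? No. Looking outside the outlines does expose omissions that looking inside cannot. Using those cells as a correction is only worth trying, since it is unvalidated and, by rescuing green cells alone, may inflate coverage.

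If both counts favor the same route, she should use the NeuroTrace figure, specifying surviving neurons if there are lesions.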